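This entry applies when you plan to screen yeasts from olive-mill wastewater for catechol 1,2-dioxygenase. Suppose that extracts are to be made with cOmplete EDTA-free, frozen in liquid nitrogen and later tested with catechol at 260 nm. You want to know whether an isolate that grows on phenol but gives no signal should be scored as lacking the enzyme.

Flat traces can arise during sample preparation. The Blastobotrys raffinosifermentans enzyme Acdo1p can lose over 90% of its activity to this cocktail, loses all of it on liquid-nitrogen freezing, and loses about half during a day in refrigerated lysate. Your isolates' enzymes may share these weaknesses, so mark such negatives as inconclusive. Do not rely on desalting to recover them. Regrow the isolates, lyse them cold near pH 7.5 without cocktail or EDTA, and measure immediately beside a known-active control. Score each isolate from that fresh, unfrozen extract.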